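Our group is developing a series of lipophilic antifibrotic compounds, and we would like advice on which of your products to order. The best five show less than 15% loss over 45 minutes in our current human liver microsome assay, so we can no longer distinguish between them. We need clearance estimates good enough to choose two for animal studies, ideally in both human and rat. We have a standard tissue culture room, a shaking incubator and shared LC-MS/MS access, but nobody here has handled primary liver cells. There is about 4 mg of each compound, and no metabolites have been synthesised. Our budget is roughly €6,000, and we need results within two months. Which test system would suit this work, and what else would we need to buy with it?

I'd order pooled cryopreserved plateable hepatocytes, human and rat, qualified for metabolism. Plated cells allow incubations of 24 hours or more, which should separate compounds that barely move in microsomes, and they add conjugation pathways. Measuring parent loss needs no metabolite standards and well under 1 mg of each compound.

You'll also need thawing, plating and serum-free maintenance media with supplements, collagen I coated 48-well plates, trypan blue and reference compounds such as midazolam and tolbutamide. Budget for two or three vials per species, and practise on rat first, since rough thawing is the usual beginner's problem. This should be feasible within €6,000, but get a quote including shipping and allow for LC-MS/MS charges.

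Let the cells attach for four to six hours, dose at 1 µM with no more than 0.1% DMSO, and stop triplicate wells at 0, 2, 4, 8 and 24 hours. Extract cells and medium together and include cell-free wells, because lipophilic compounds disappear into cells and plastic. Measure incubation and plasma binding too, as heavy binding may explain the apparent stability.

Suspension hepatocytes are easier, but last only about four hours. If plated cells still show under 20% loss, outsource the finalists for a multiday coculture assay. Run your first experiment by week three to leave time for that.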